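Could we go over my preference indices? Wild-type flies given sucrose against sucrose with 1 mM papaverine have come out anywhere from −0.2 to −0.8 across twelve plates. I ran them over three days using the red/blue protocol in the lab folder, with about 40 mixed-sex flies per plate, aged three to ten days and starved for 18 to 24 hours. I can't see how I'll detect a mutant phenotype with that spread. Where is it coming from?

Most of it is probably counting noise. On a −1 to +1 scale with a mean of −0.5, 40 feeders give a standard deviation of up to about 0.14, and 20 give about 0.19. Across twelve plates, that alone can produce most or all of your range. I'd tighten things in this order.

1. Get more feeders per plate. Load 60 to 80 flies and require at least half to be colored.

2. Check whether your protocol ever puts papaverine in indigo carmine. It can make that blue less visible over time, hiding papaverine feeders and exaggerating avoidance. Keep papaverine in sulforhodamine B (red) and plain sucrose in blue, and measure dye bias on sucrose-only plates. Score blind, with a fixed rule for purple.

3. Standardize hunger, since hungrier flies accept more bitter food. Use one sex, aged three to five days, starved for a fixed 22 hours with water, because sex and age affect how quickly they starve.

4. Limit day effects. Use fresh food, test at the same hour and temperature, and run mutants alongside background-matched controls.

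Plot your existing indices against number of feeders, day and papaverine color. Extremes on plates with few feeders suggest sampling noise, and clustering by day suggests hunger or conditions. More negative indices and more uncolored flies with papaverine in blue suggest dye loss. Set aside any plates that had it in indigo carmine.

Even now, your standard deviation is probably near 0.2, so twelve plates per genotype gives roughly 80% power to detect a shift of 0.25. Analyze plates as replicates, with day as a block.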